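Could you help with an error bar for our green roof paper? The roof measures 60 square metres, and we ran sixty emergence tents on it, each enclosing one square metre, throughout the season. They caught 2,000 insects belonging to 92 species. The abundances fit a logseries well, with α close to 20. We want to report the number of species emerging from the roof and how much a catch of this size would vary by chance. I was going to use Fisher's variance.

Go ahead with Fisher's variance. It becomes misleading when someone projects richness from a small sampled fraction to a much larger area and evaluates the formula at that larger size. It then stays near α ln 2 and misses the uncertainty about all the unsampled ground.

Your sixty tents enclosed the entire roof. The 92 species were counted directly, and the sample size entering the formula is the one you really collected.

1. Keep your fitted α and use n = 2,000.

2. Calculate Var(s) = α ln[(2n + α)/(n + α)] − α²n/(n + α)². This comes to about 13.6, giving a standard error of 3.7.

3. Report 92 species, with a 95% margin of about seven for chance variation among comparable catches. Include the abundance table and the test of fit.

Explain in the methods that this margin assumes independent captures from the same community. It does not describe changes between years or insects that the tents fail to catch. You need no extra term for extrapolation.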